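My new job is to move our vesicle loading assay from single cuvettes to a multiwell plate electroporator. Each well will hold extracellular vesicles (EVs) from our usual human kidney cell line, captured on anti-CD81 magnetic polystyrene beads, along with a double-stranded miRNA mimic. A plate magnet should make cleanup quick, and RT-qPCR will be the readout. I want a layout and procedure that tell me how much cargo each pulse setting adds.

I should block the EV-beads with poly(A) before any mimic reaches the wells, keep the RNase digestion, and pair each setting with identically treated unpulsed wells.

The plate magnet makes it tempting just to wash more. But mimic adsorbs to these coated beads even without EVs, and some stays through washing and RNase. More of either gains little. RT-qPCR would count that RNA in every well, pulling my ratios toward one and making good settings look poor. Changing the electroporator leaves the same beads in the sample.

My steps will be these:

1. Incubate the EV-beads in electroporation buffer with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature, as starting values.
2. Add mimic to 10 ng/µL in all wells, including the controls.
3. Pulse at 1 kV/cm and, in separate wells, 3 kV/cm, calculating the voltage from the plate's electrode gap. Leave the controls unpulsed.
4. Transfer everything into 5 mM EDTA and hold it on ice for 45 minutes.
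5. Collect the beads on the magnet, wash once with 200 µg/mL RNase A in TE, and rotate in fresh RNase solution for 20 minutes at room temperature.
6. Freeze the samples in that solution at −20 °C for three days. Blocking removes only part of the background, and freezing lowers unpulsed signal more than pulsed signal. I should expect to lose about half the endogenous U6, so the controls get frozen too.
7. Extract RNA and quantify mimic relative to U6 and the unpulsed wells.

The higher field gives more cargo signal after this processing, though the evidence is thin and the gain could be RNase-resistant aggregates instead of encapsulated mimic.

I'll lay out the first plate with three groups, unpulsed, 1 kV/cm and 3 kV/cm, block all three, and report each field as fold signal over the unpulsed group.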